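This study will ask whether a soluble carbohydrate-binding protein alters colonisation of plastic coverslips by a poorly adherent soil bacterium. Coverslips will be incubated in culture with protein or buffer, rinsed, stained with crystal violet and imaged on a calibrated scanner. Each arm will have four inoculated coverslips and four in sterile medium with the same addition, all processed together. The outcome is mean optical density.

Uncorrected densities will be examined first. In stained assays of one weakly adhering Photorhabdus strain with PLL lectins, sterile protein controls are darker than treated cultures, making corrected biofilm impossibly negative. Our coverslips might share that behaviour.

If sterile coverslips are clearly darker than their inoculated partners in either arm, they cannot represent background, and we will neither subtract them nor floor results at zero. We will instead test uncorrected protein cultures against uncorrected buffer cultures, describe the outcome as staining, and present the sterile densities in an adjoining panel.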